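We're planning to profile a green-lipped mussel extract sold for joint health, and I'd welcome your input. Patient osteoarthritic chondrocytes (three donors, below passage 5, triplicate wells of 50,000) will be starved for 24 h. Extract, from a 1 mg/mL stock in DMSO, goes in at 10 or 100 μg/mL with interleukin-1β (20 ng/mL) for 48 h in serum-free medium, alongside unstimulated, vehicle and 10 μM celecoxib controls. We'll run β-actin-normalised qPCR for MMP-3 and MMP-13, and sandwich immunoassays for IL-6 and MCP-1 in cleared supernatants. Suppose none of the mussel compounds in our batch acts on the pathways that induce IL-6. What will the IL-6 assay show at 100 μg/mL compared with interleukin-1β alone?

Reaching 100 μg/mL from a 1 mg/mL stock is a tenfold dilution, so those wells will contain 10% DMSO. Cultures are usually kept at roughly 0.1–0.5%, and even your lower dose brings 1%.

Could that injure enough cells to mimic an anti-inflammatory effect? Yes. Starved chondrocytes held in 10% DMSO for 48 hours without serum will be badly stressed, and many will probably die or detach. IL-6 has to be newly synthesised, and the supernatant assay makes no correction for viable cell number. Normalising to β-actin won't rescue qPCR from such damaged cells either.

Expect IL-6 to be far lower than with interleukin-1β alone, even though the extract does nothing to its induction. A vehicle control containing interleukin-1β and a matching 10% DMSO should fall similarly, whereas a conventional 0.1% control would make the extract look potent.

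Make the stock about 100 mg/mL if solubility allows, or lower the top dose. Match DMSO at about 0.1% in every well, and measure viability in parallel.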